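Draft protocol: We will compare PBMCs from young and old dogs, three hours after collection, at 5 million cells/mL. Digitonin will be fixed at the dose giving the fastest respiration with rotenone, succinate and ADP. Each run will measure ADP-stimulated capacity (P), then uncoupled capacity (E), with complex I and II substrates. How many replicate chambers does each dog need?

Comments: The dose is selected in a short assay but used in a longer one. Harm to a step that the short assay lacks goes unseen, and replication cannot average it away.

Here the untested step is uncoupling. In human PBMCs, this titration is biphasic and the peak dose pushes E below P, by an unknown mechanism. If canine cells respond likewise, detergent sensitivity could pass for ageing. Check before fixing replicate numbers:

1. Run the whole protocol on healthy dogs' cells at separate doses, starting with 2, 3, 4, 5 and 6 µg/million cells.
2. Reject doses that leave P low through underpermeabilization, and those that depress E or both rates.
3. Choose the dose with both rates high and closest together, without forcing equality, since canine E may truly exceed P.
4. Estimate chamber variation at that dose, and set replication from it.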